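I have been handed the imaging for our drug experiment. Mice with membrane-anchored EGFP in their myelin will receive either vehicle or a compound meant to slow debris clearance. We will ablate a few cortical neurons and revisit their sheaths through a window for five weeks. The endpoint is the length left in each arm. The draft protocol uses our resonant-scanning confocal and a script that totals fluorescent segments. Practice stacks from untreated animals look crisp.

Those practice stacks only tell me that I can see healthy myelin. Once its axon dies, a sheath may turn into bright lumps strung on faint membrane. The confocal could miss that membrane, and the script would call it cleared. If the compound changes how much membrane turns dim, I could even mistake visibility for a treatment effect. Normalizing to day zero won't rescue me, since the dimming comes later.

So my main decision is to move every session, including baseline, to the two-photon microscope. I'll excite at 920 nm, or 950 nm if we need to avoid exciting a cerulean label, using the 20×, 1.0 NA water objective and 1.5 µm z-steps.

First I need a pilot on sheaths whose axons are already gone. There I'll adjust power, averaging, and threshold until the weak connections clear background.

Next I'll pick sheaths lying roughly parallel to the pia, save their starting traces, and align later stacks by nearby landmarks. I'll draw on projections of around eight slices, opening individual planes with the contrast up wherever something looks broken. Lumps and their connections count as one sheath. Only retreating ends and empty stretches beyond about 1.5 µm come off the total, though that cutoff is just a convention. My endpoint becomes 100 × current length / baseline length.

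If we want compaction too, I can collect spectral confocal reflectance, merge 448, 488, 552, and 638 nm, and divide reflective length by EGFP length. That stays a separate outcome, because reflectance can drop within a day while membrane stays put.

I don't know how large the confocal error is, as the evidence is qualitative and comes from different microscopes. I'll take both kinds of stack in one sitting and look for a confocal deficit in degenerating sheaths that healthy ones lack. I must also remember that two-photon imaging may miss some membrane itself.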